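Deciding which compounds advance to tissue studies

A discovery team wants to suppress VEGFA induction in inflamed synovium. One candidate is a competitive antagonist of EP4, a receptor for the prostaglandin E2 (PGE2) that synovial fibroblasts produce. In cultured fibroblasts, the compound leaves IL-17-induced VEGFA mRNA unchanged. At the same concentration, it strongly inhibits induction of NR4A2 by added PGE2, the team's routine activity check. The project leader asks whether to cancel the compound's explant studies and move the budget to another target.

Cancellation would rest on the claim that VEGFA induction does not need EP4, and these data have not established that. Transcripts controlled by a single receptor may plateau at very different ligand levels. A compound can therefore remove nine tenths of one response while leaving another intact, even when both depend entirely on its target. The funding decision should wait for evidence of blockade measured on VEGFA.

Begin with a PGE2 concentration series, assaying both transcripts at the harvest time used for IL-17. Extend it downward until VEGFA induction disappears. The relative sensitivity of the genes has to be determined in these cells. If VEGFA is unsaturated and no more sensitive than NR4A2, the original result becomes more credible.

Next, estimate the activity that survives treatment. It equals L/(1 + B/K), where L is ligand concentration, B is antagonist concentration and K is the antagonist's dissociation constant. Converting the inhibited NR4A2 level to a PGE2 equivalent on its own curve gives an empirical estimate. The remaining activity must be too low to induce VEGFA appreciably.

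The decisive experiment is an antagonist titration against a PGE2 challenge that maximally induces VEGFA and covers likely endogenous exposure. Select a nontoxic concentration that nearly abolishes this induction. Then compare vehicle, IL-17 and PGE2, each with and without compound.

Corroborate the outcome by knocking down PGE2 synthesis, checking the enzyme in lysates and PGE2 in cells and medium. Partial depletion may leave VEGFA saturated. An effect of knockdown alone could reflect inadequate antagonism, other PGE2 receptors, intracellular action or off-target effects.

If the compound blocks the VEGFA response to PGE2 but spares the response to IL-17, redirecting the budget is reasonable for this model. If it reduces both, explant work is justified. If it blocks neither, record the target as unresolved because sufficient blockade was never shown.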